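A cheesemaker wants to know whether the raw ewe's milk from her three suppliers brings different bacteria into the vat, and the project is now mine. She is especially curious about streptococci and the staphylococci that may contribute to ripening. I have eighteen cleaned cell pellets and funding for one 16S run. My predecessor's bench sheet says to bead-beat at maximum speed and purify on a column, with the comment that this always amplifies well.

Her two favourite groups are the very ones that beads alone under-recover from cow's milk. Shannon diversity suffers too, and good amplification reveals none of it. I could easily tell her they are scarcer than they are.

My starting recipe will therefore attack the walls first: lysozyme (I choose 25 µg/mL final) and 100 U mutanolysin in 450 µL MBL, half an hour at 37 °C. Then I need 10 µL proteinase K at 12.5 mg/mL, another half hour at 55 °C, and ten minutes at 70 °C. The beads and column stay.

I distrust "maximum speed", though. An intact-cell mock with her two groups, Corynebacterium and some Gram-negatives can go through digestion and either mild or severe beating. The better match to its true proportions sets my speed.

Results are mixed even for cows, and ewe's milk needs its own validation. I will request extra milk and sequence digested and undigested replicates before touching the eighteen pellets. That means asking for a small pilot budget today.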